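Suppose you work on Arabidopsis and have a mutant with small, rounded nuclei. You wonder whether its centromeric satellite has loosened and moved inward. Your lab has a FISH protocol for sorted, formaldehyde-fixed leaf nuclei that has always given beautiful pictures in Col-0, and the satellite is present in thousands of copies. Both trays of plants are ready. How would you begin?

Begin by testing lighter fixation on both trays. A formaldehyde dose that suits wild type can wipe out a mutant's FISH signal, and abundance is no guarantee against that. Try 0.1%, 0.3% and 1%, changing nothing else. The low end is a working value from one Marchantia repeat, so Arabidopsis needs its own check. Ask what fraction of intact nuclei show any signal, however diffuse. Then choose one dose that detects the satellite well in both genotypes and preserves their nuclei. Otherwise, the nuclei you most want to see may go uncounted.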